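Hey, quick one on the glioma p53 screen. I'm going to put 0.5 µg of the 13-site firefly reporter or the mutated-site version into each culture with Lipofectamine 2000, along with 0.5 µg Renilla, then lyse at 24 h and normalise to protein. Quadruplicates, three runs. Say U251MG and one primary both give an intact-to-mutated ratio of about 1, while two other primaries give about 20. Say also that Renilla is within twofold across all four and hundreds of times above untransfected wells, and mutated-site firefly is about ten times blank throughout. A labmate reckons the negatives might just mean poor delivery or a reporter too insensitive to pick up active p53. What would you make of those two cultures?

I'd first ask whether the negatives received too little DNA. Their Renilla is within twofold of the positives and far above background, and a twofold delivery difference can't erase a twentyfold response. Delivery also largely cancels in the intact-to-mutated ratio within each culture.

Could that ratio be 1 just because I'm dividing background by background? The mutated reporter reads ten times blank, so both constructs are measurable and even a few-fold activation would show. The same plasmids give 20 in two other primaries, which demonstrates sensitivity and rules out a bad preparation.

What might not cancel is a cell-specific factor acting on the intact sites, but it would have to suppress almost exactly a twentyfold activation to mislead me. That seems unlikely, and U251MG, which carries mutant p53, is behaving as expected.

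I'd therefore read both cultures as having little or no p53 transcriptional activity under these conditions, and your controls answer your labmate's objections. That doesn't establish a TP53 mutation in the primary, since wild-type p53 can be held inactive, for example by MDM2. If you want the cause, sequence TP53 and see whether nutlin-3 induces p21.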